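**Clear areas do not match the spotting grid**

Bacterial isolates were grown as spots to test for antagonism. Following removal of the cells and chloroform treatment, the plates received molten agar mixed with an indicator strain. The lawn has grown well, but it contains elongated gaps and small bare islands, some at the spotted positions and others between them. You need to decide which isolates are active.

**Possible cause**

An inhibitor that diffuses poorly need not form a compact zone. Certain peptides seem to remain on top of the base agar until the overlay spreads them, sometimes a long way. Rejecting the plate may therefore discard true activity, while scoring by proximity may select the wrong isolate.

**What to do**

1. Survey the whole lawn, noting footprint clearing, adjoining streaks, and disconnected islands as three categories. A circular halo is unnecessary.
2. Use streaks to shortlist sources. Withhold judgment on other isolates they overlap, and attribute no island by distance.
3. Repeat with only one candidate on each plate, which is the decisive step. When the origin is uncertain, include every isolate from the affected plate. Add a control that receives all treatments but no producer.
4. Draw around each footprint before clearing away cells. Keep the pour uniform, swirl as little as possible, and label its starting point and direction.
5. Switch that direction on replicate plates. Streaks aligned with each new flow favor displacement. Similar defects on the control point to an overlay fault.
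6. Score an isolate as active when inhibition recurs, allowing for changes in shape. Inhibition of its own lawn does not disqualify it.
7. Where feasible, verify that activity falls when the suspected gene is deleted and returns upon complementation.
8. Assess strength separately, since spreading can inflate a zone. Titrate the peptide in broth, or apply about 5 µl per serial dilution to a fully set overlay. Test solvent alone, as mild acidity can be inhibitory.

**Limits**

Evidence comes from only a few Bacteroides peptides, and movement is inferred from the patterns. How often and how far it occurs are unknown, so extra spacing cannot replace separate plates. Readily diffusing compounds should still form normal halos, and appearance cannot tell you an inhibitor's chemical class.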